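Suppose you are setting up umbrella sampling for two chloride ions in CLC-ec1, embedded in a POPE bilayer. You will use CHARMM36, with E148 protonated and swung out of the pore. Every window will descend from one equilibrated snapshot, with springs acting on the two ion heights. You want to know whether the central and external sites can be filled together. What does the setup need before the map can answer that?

Each window records ion positions under whichever side-chain conformations it happens to visit, and the finished map blends them. Here F357 matters, although it binds chloride through its backbone. Holding its χ1 near −160° produces a two-ion minimum. Holding it near −70°, or leaving it free in short windows, produces none. Flips may be too rare to sample, or the restraint may prop up an unfavorable state.

1. Compute two ion maps, restraining χ1 near −160° in one and −70° in the other. Space 500 ps windows 0.5 Å apart, bias the ions at 20 kcal/mol/Å², and discard the first 50 ps. Label each map with its rotamer.
2. Because occupancy shifts the preferred rotamer, compute a χ1 profile at each occupancy, starting from both rotamers, with windows every 10° at 20 kcal/mol/rad². This checks internal consistency, though it has not been benchmarked against other approaches.
3. To weight the rotamers, first try biasing χ1 together with the ions. Converge from both starts and integrate out χ1.

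Judge double occupancy from that weighted map.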